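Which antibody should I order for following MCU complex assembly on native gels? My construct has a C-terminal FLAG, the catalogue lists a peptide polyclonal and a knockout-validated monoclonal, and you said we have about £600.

Order the knockout-validated monoclonal. On a native gel you can't identify a band by its size alone, so proven specificity matters, and it will detect endogenous MCU as well as your construct. Check that it covers your species and that its epitope isn't at the extreme C terminus, where your tag could interfere. That validation was probably done on SDS blots, so buy the smallest size first.

If we don't already have anti-FLAG M2, put the remainder towards a small vial, which should be feasible within £600, depending on quotes. It follows your construct specifically and gives you a second epitope if the first is buried in the complex. Use the two on duplicate blots, since an antibody, even a polyclonal, can show smaller species yet miss the full complex. I'd only try the polyclonal if both fail.

For the first run, solubilise mitochondria in about 1% digitonin and load 20 to 50 µg on a 3 to 12% blue native gel. Include untransfected cells, plus a knockout if you can get one, and start both antibodies at 1:1,000, then titrate. Expect the complex at roughly 400 to 500 kDa, sometimes with larger species, depending on detergent and MICU content.

If the signal is weak, soak the gel in transfer buffer with 0.1% SDS for 10 to 15 minutes before blotting to PVDF. Keep expression modest too, since excess MCU outstrips EMRE and the MICUs and gives you partial complexes. Both antibodies could miss the full complex, so before concluding that your construct can't assemble, test whether it restores mitochondrial calcium uptake in knockout cells.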